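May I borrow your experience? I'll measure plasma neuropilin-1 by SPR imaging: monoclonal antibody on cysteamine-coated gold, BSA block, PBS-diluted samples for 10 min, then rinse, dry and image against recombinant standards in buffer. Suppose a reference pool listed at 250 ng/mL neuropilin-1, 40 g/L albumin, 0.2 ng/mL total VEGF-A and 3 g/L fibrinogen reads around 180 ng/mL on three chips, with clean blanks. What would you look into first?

The pool reads 28% low, and agreement across three chips points to a systematic difference between sample and standard.

VEGF-A binds neuropilin-1 and could mask the antibody's epitope, but there is far too little of it. At 0.2 ng/mL, the dimer is roughly 5 pM, against roughly 2–3 nM neuropilin-1. Even if every dimer blocked two molecules, the loss would be about 1 ng/mL of the missing 70.

The bulk plasma matrix is a better candidate. Even after tenfold dilution, albumin would be 4 g/L and fibrinogen 0.3 g/L, whereas the standards are in buffer. Protein that simply sticks and survives rinsing would add mass and raise the reading, so a low result requires plasma to hinder capture, for example by covering antibody sites during the short incubation. Suppression of this size is plausible at modest dilution, and clean blanks cannot exclude it because they contain no analyte to recover.

The calibration scales could also differ. SPR responds to captured mass, and the recombinant protein may differ from native soluble neuropilin-1 in length, glycosylation, fusion partner or antibody affinity. The pool's listed value may itself come from another antibody and calibrator. Such differences could readily account for 28%.

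The first thing to examine is therefore whether the buffer calibration transfers to plasma. Run the pool at several dilutions, with and without a known recombinant spike, alongside the same spike in buffer. If spike recovery is near 70% and the dilution-corrected result climbs towards 250 ng/mL, the matrix is responsible, and greater dilution or matrix-matched standards should fix it. If recovery is complete and the result stays near 180, check the standard's identity and concentration and how the pool's value was assigned. VEGF-A needs no follow-up.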